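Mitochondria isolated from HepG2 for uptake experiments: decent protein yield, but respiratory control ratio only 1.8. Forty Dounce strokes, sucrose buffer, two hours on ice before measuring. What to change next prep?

I'd cut the wait and homogenize more gently. Forty strokes may be damaging the membranes, and two hours on ice lets a marginal prep deteriorate. Have the respirometer calibrated beforehand, and start measurements and uptake within 30 to 60 minutes.

Begin with 10 to 15 slow strokes in a chilled Dounce, checking with trypan blue every five and stopping at about 70 to 80% lysis. HepG2 cells clump, so disperse them first. If they resist breaking, swell them briefly in hypotonic buffer and restore the sucrose immediately after homogenizing. Clear at 600 to 800 g for 10 minutes, pellet at 7,000 g for 10 minutes, and wash once, all at 4 °C. Resuspend with a cut tip and keep the suspension concentrated.

If your buffer is just buffered sucrose, calcium and free fatty acids could also be uncoupling the mitochondria. Use 250 mM sucrose, 10 mM HEPES and 1 mM EGTA at pH 7.4, with 0.2 to 0.5% fatty acid free BSA. Wash out the EGTA before uptake, and allow for BSA in the protein assay.

To locate the problem, add 10 µM cytochrome c during ADP-stimulated respiration. A rise above roughly 15% indicates outer membrane damage, while a high rate after oligomycin suggests a leaky inner membrane. Measuring one aliquot immediately and another at two hours will show what storage costs you.

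The assay itself can also depress the ratio. Use a phosphate-containing respiration medium with 10 mM succinate, 0.5 µM rotenone and 1 to 2 mM ADP. Take state 4 after oligomycin, because ATPases in crude preps recycle ADP. A ratio of 3 to 4 is a reasonable target, even at the cost of some yield.

If it stays near 2, test digitonin-permeabilized cells. Good coupling there makes nitrogen cavitation worth trying, whereas poor coupling points to the culture or assay reagents.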